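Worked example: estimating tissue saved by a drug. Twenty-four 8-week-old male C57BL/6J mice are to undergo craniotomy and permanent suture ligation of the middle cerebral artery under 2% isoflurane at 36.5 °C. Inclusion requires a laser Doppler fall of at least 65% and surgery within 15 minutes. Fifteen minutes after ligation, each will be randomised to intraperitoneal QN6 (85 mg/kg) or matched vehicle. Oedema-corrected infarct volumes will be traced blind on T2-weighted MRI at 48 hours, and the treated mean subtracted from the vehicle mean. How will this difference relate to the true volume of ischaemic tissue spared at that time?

T2-weighted MRI responds to the amount and mobility of tissue water. At 48 hours after permanent occlusion, the bright region corresponds well to established infarct, but other injuries can give the same signal. Drilling, opening the dura and passing a suture can all damage cortex, so even a mouse without ischaemia might show a small bright patch that would be traced as infarct.

That patch would probably be roughly a cubic millimetre or less after a brief, competent operation, against an infarct of roughly 10 to 30 cubic millimetres, and much of it would lie within territory that dies anyway. More importantly, surgery is finished before randomisation, so its expected contribution is the same in both groups and cancels on subtraction. An inactive drug would leave two slightly inflated means with an expected difference of zero. Bias would require QN6 to shrink the surgical lesion itself, and even then it could not exceed that lesion's small volume.

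The drug could also reduce swelling without saving cells, making the bright region smaller. Swelling is substantial at 48 hours, but the oedema correction removes most of this effect. A large remaining error would require dead tissue to look normal on T2, which is unlikely at this stage, since the signal is well developed and the fading associated with infarct clearance comes later.

The vehicle mean minus the treated mean should therefore be an approximately unbiased estimate of the ischaemic tissue spared at 48 hours, within the sampling error of about twelve mice per group. Surgical damage may slightly inflate each absolute volume and so slightly understate percentage protection, but it should not materially shift the difference in cubic millimetres.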